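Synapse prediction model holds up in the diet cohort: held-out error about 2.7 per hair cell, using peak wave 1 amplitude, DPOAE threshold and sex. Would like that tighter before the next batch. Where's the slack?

My best bet is the neural measure, since a single wave 1 peak depends on the level chosen and carries noise from electrode placement, head size and temperature. I'd work in this order.

1. Rework the existing waveforms now. If your amplitude comes from the loudest levels, try 60 and 70 dB SPL separately, provided wave 1 is measurable in your worst ears. In mice with broad synapse loss, 60 tends to predict better than 80, possibly because loud tones recruit distant regions. Measure peak to trough, use consistent filtering, and inspect the picks on your worst misses.
2. Add an envelope following response next batch, keeping wave 1 alongside it. Try rectangular modulation near 1 kHz, a 25% duty cycle and 70 to 80 dB SPL, with carriers matching the counted regions. It takes minutes and should help most with broad loss, though it may add little to wave 1 at 60 dB.
3. Check the histology floor by having ten or so stacks recounted blind and comparing adjacent fields. If counts differ by around two synapses per cell, much of your error is in the target, so count 20 or more hair cells per location.
4. Plot residuals against weight, diet, frequency and session. A weight trend deserves a covariate, because diet can alter amplitude through body size, and sex may be standing in for that.
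5. Try suprathreshold DPOAE level in place of threshold, though I'd expect only a small gain.

Compare changes on identical folds, with both ears and all frequencies from each mouse held out together, and bootstrap the improvement by animal. Choose the stimulus level within the training folds. Stay with linear or ridge regression, as fancier models tend to overfit small cohorts.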